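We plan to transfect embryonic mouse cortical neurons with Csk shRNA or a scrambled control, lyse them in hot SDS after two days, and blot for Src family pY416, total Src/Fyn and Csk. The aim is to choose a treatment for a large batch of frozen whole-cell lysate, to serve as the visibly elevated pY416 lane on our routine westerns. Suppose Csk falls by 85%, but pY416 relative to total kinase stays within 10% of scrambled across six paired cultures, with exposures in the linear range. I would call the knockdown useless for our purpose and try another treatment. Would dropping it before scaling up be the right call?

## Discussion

Should losing Csk raise pY416? Csk phosphorylates the inhibitory tail of Src family kinases, so that is a reasonable hope. But the remaining Csk may be enough, and phosphatases or turnover of active kinase can hold pY416 down. A flat result is believable.

Could the lysis have erased a difference? Hot SDS stops kinases and phosphatases quickly. It also dissolves the membrane and cytoskeletal pools that mild detergents leave behind. I doubt the signal was lost there.

Could transfection or the scrambled hairpin have raised the baseline? Either might stress neurons. But both arms share the procedure, so the Csk hairpin would still be adding nothing useful. Was delivery too poor? An 85% fall in the whole lysate rules that out. Six paired cultures with linear exposures also make it unlikely that noise or saturation hid a large rise.

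Does dividing by total kinase conceal anything? It could if total kinase and pY416 rose together, giving a brighter band at the same ratio. But activated Src family kinases tend to be degraded faster. I would expect the total to stay level or fall, and a large rise would already be plain on your blots.

Might the kinases be more active anyway? They might. Tail phosphorylation and substrate phosphorylation can change without much movement in pY416. The antibody also recognizes several family members, so a change in one could be diluted. That would matter if you were claiming that Csk has no effect in neurons. You only need a visibly stronger band in whole-cell lysate, and you have tested exactly that preparation with exactly that readout. Making more and freezing it will not improve the contrast.

Yes, I am confident that dropping it is the right call for this purpose. Move on to another treatment. A brief pervanadate exposure would be my first candidate.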